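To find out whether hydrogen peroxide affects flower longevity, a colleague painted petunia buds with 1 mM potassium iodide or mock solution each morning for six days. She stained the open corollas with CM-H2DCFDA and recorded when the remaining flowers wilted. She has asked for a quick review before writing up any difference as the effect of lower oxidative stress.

Six days of iodide gives living petals time to shift their balance of reactive oxygen species. In mature Arabidopsis petals, repeated dosing lowers the H2O2 signal while raising the superoxide signal, so wilting cannot simply be credited to peroxide loss. Labs report mixed results, and petunia needs its own check. She should stain sibling corollas for superoxide with 40 µM dihydroethidium for 30 minutes, set the gain on treated tissue, check mock, and lock it. If the background-subtracted treated-to-mock ratio exceeds one, she should report both changes as possible causes.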